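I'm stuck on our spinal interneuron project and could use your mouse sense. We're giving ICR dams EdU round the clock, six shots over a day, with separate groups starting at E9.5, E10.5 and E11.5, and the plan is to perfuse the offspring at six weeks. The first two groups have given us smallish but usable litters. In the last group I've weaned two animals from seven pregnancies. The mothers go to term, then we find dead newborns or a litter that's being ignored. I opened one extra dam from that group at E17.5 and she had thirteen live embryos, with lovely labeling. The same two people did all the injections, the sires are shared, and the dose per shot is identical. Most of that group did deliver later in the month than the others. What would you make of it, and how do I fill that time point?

I'd suspect the six-shot schedule. In ICR mice, EdU every four hours can be workable from E10.5 yet lose nearly all the pups to stillbirth or abandonment when started at E11.5. EdU damages the DNA of cells that incorporate it, though it's unclear how much of the loss is toxicity and how much is handling stress. Thirteen live embryos at E17.5 show that the losses come around birth, but not that the pups are healthy, because a fetus doesn't have to breathe or suckle. Mothers commonly ignore failing pups, and your smallish earlier litters may reflect a milder form of the same problem.

To fill the time point, I'd give four injections of 15 mg/kg, six hours apart: noon on E11.5, 18:00, midnight and 06:00. ICR pups can survive that, whereas six smaller shots may not help, since the handling stays the same. Run two or three dams, alongside a couple given six saline shots, and confirm feeding and survival through the first week before scaling up. The wider spacing still labels cortex well, but check coverage in your interneurons against a single-injection pup at birth.

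If losses stay heavy, give one injection of about 25 mg/kg at E11.5, with separate dams at E12.0 to cover the window, or pilot BrdU at about 20 mg/kg per shot, which is generally better tolerated. Fostering will only help if the pups are sound. Failing that, collect at E18.5, accepting that you lose the adult readout.

The palatal shelves are starting to grow at E11.5, so look for cleft palate in the E17.5 embryos, if you kept the heads, and in any fresh dead pups. The palate should be closed by then. Compare body, jaw and brain size with untreated controls too, and look for milk in the stomach and air in the lungs. A normal palate wouldn't clear the EdU.

A room disturbance later in the month is less likely, but quick to check, since that group mostly delivered then. Ask how other litters fared on those dates. If they also failed, move to a quieter rack.

Whichever schedule works, repeat the earlier time points with it so the groups are comparable. I'd leave the two survivors out, and check interneuron counts in your existing groups against untreated animals, since EdU may have depleted the very cells you're counting.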